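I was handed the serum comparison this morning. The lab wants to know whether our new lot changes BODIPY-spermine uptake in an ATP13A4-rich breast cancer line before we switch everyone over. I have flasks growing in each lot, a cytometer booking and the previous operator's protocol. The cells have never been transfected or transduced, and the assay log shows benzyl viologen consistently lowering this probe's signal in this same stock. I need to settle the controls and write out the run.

I will keep benzyl viologen as the blocker and follow the existing protocol. I would hesitate if I were moving it into another line engineered to overexpress ATP13A4, where it can leave uptake untouched. There I would reach for the competitor MGBG, at 10 µM for 30 minutes. My cells rely on their native uptake system, however, and the log establishes that the drug works in them with this probe.

These are my steps.

1. I will seed equal numbers of cells in each serum lot, with replicate wells for vehicle, blocker and unstained background. Passage number and confluence should match so that serum is the only intended difference.

2. I will heat-inactivate both lots in the same way to limit polyamine oxidation. I will leave out aminoguanidine as a precaution, since it also inhibits nitric oxide synthase, which supports endosomal polyamine uptake.

3. I will give the blocker wells 1 mM benzyl viologen for 90 minutes and the control wells an equal volume of vehicle.

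4. I will add 1 µM BODIPY-spermine to all but the unstained wells and incubate for two hours.

5. I will wash and collect the cells, check viability, and record mean fluorescence from live single cells, using the same instrument settings throughout.

6. I will subtract the matching unstained value from each sample. For each lot, the vehicle signal gives total uptake, and vehicle minus treated gives the part sensitive to the blocker.

7. I will repeat the run on separate days and judge any difference between lots against the variation between runs.

My report will call the difference benzyl viologen-sensitive uptake, because the drug alone cannot assign it to ATP13A4. That is enough for the question I was given. If total and sensitive uptake both agree between lots within our normal variation, I will recommend the new serum for this assay.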